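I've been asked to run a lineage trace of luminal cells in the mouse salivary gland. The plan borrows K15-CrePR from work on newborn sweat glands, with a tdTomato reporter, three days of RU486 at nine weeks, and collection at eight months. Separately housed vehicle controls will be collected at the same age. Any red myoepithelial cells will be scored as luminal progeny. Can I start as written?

Leaky recombination is the obvious worry, but the age-matched vehicle controls will measure that. I'm less comfortable that the marker's credentials come from another organ at another age. Separate lineages often use some of the same genes, and a narrow validation never meets the exceptions. I remember that antibody beads for brain astrocytes also bring down cells of the myelin-forming lineage, probably because some bear the same antigen, so astrocytes get credited with foreign transcripts.

If salivary myoepithelial cells use this promoter, I'd label them on the first day and later announce a change of fate that never occurred. Vehicle controls wouldn't expose that.

There is a precedent in sweat glands, where K15 seems to widen its range with age. Induction on postnatal days 5–9 can give purely luminal labelling, whereas adults can show myoepithelial labelling after only two days of drug. Even there the findings are inconsistent between groups, and I can't assume the window transfers. So I'll first induce a few pups and a few adults, then examine confocal stacks stained for K8 and smooth muscle actin soon afterwards. If pups alone give clear luminal labelling with almost no myoepithelial cells, I'll induce early and wait until eight months. If both ages fail, I need another driver.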